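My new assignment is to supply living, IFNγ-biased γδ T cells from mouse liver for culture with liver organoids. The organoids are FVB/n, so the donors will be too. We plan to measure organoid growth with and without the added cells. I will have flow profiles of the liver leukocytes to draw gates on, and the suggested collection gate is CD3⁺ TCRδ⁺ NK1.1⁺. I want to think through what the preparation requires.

Each NK1.1 value on my plots will come from antibody bound to a cell's surface. Its connection to IFNγ is only an association, and that association changes with strain. C57BL/6J γδ T cells stain more brightly if they are CD27⁺ and IFNγ-biased, whereas in FVB/n the brighter ones are CD27⁻ and IL-17-biased. That is known for lung and lymph nodes in young adult females of one colony. Liver is an open question, but I could easily end up feeding the organoids the wrong cells.

So my first liver preparation goes to a pilot. I will give it three hours in PMA, ionomycin and brefeldin A, then read NK1.1, CD27, IFNγ and IL-17A in one tube, with unstimulated and C57BL/6J controls. I want a positive fraction with a larger share of IFNγ producers and a smaller share of IL-17A producers than the parent γδ gate.

I cannot promise any particular purity or recovery from CD27. Still, if it meets that test and NK1.1 does not, I will try collecting all CD27⁺ γδ T cells, whatever their NK1.1 signal.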